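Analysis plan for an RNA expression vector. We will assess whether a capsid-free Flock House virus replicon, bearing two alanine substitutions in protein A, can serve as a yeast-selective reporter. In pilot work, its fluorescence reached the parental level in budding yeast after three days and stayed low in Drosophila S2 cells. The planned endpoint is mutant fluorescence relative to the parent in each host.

Sequence identity will be established before fluorescence is analysed, since wildtype revertants overtaking the yeast cultures alone would mimic selectivity. We will sequence DNA-free starting RNA and daily samples by RT-PCR, estimating wildtype fraction at each mutated base as its peak height over all peak heights there.

Cultures with an increasing fraction will be classed as reverted, excluded from fitness estimates, and repeated from a reverified clone to check for contamination. Claiming tolerance will require unchanged sequence throughout the replicon and parental early kinetics. Because takeover frequency is unknown, every fluorescent condition will be checked.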